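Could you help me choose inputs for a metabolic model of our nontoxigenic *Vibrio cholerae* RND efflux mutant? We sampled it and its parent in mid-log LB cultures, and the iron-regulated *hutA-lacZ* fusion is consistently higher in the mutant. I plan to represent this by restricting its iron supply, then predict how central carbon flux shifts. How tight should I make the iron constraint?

High *hutA* readings arise in such cultures because losing efflux activates the Cpx envelope stress response, which induces this Fur-repressed gene without requiring iron shortage. Your constraint could therefore model a shortage that does not exist.

First measure *hutA*, *irgA*, *tonB1* and *vibF* in parent and mutant, each with and without *cpxR*. If only *hutA* rises, and only with CpxR present, leave the iron supply unchanged. Consider restricting it if several targets stay elevated without CpxR. Do not calibrate against iron supplementation or a siderophore synthesis knockout, since both also silence Cpx.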